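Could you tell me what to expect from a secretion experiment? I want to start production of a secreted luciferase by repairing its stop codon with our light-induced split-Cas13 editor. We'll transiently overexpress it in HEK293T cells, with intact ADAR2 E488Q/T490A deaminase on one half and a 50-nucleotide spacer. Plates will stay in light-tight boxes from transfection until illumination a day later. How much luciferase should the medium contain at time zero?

Most people would worry about room light, but your boxes take care of that. I'm more interested in your reliance on an off state for something that the cells will make in bulk. Such controls often curb an activity without ending it, and enough material or a responsive readout makes the rest count. Fibroblasts in which a viral protein supposedly disables the damage regulator p53 still turn on its target genes after severe DNA damage, probably because p53 is merely restrained.

Your deaminase is always active, and darkness only keeps it from being recruited. Expect luciferase in the medium before illumination, in an amount you'll have to measure. Credited to the light pulse, it would make secretion look too fast.

Overexpressed hyperactive ADAR2 repairs stop-codon reporters even without a guide. The targeting guide contributes only slightly, so a shorter spacer would leave most of this background. Nor does T490A quieten the enzyme: E488Q/T490A gives more leak along with more induced editing. Measure reporter alone, reporter with the deaminase half, those with guide, and the whole editor in darkness and light. Then compare wild-type and hyperactive variants at matched expression, and take the best light-to-dark ratio that yields enough luciferase to follow.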